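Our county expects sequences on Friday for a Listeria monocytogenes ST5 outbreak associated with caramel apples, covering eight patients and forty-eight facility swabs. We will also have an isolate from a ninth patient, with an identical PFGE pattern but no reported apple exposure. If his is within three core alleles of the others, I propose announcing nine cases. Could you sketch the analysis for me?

Unlinked ST5 isolates can match by PFGE and lie closer to outbreak isolates than some members lie to each other. Three alleles therefore cannot settle this, and core genome UPGMA or minimum spanning trees can falsely suggest membership.

Add unrelated PFGE matches and an ST5 outgroup. Identify the outbreak clade using neighbor joining on summary or assembly-based calls, ignoring missing loci pairwise. Verify it with a whole-genome MLST or SNP phylogeny while revisiting his food history. Report him as under investigation until both clade placement and epidemiology support a ninth case.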